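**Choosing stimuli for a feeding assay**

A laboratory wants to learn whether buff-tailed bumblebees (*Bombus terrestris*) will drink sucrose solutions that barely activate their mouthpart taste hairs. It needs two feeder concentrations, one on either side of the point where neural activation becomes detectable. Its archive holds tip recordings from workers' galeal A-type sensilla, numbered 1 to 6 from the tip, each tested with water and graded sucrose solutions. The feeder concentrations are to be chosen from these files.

The choice should rest on sensilla 1–3 alone. Sensilla 4–6 respond more strongly to water, producing spikes indistinguishable from those of the main sugar neuron. Dissolved nonstimulating sugars suppress that response. Assuming sucrose acts similarly,

sucrose count − water count = sugar-driven spikes − suppressed water spikes.

Blank subtraction thus understates activation, as does an additive position term. Both feeders could end up above the real threshold.

Because the positional pattern is thinly documented, confirm it in the archived blanks first. Then take each retained trace from 0.1 to 1.1 seconds after the contact artifact and count its spikes, treating doublets under 2.5 ms as one. Model the counts with concentration as a factor and random intercepts for bee and sensillum within bee, checking residuals to choose the error distribution.

The upper feeder receives the lowest concentration that significantly exceeds water after multiplicity correction, and the lower feeder receives the next step down. This pair brackets detectable activation in these sensilla, although the whole bee may have a different detection limit.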